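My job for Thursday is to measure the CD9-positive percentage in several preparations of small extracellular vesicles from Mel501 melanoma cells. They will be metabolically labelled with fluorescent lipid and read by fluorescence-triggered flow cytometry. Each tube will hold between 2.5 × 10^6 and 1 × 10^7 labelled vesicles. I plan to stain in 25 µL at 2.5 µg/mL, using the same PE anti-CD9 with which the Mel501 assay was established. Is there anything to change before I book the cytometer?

Volume would worry me with CD63, where at least one antibody finds only about a quarter as many positive melanoma vesicles in 25 µL as in 100 µL at my top input. But I am staining only CD9, with the established antibody and vesicle source. At 2.5 µg/mL it saturates throughout my input range, and 100 µL brings no significant gain even at 1 × 10^7 vesicles. Scaling up would just cost four times the antibody. I will use 62.5 ng in 25 µL per tube, alongside a matched isotype control.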